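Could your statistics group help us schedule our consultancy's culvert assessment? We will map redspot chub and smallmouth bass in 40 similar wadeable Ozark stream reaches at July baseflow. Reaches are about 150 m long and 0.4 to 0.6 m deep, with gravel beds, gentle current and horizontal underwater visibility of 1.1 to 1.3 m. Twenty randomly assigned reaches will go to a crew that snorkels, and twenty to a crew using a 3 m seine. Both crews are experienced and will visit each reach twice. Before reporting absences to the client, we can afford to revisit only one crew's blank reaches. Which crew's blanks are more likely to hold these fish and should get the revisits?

A blank can mean either that the fish were absent or that the crew missed them. Because the reaches were assigned at random, both crews should start with about the same share of occupied ones. The crew with the poorer chance of detection will therefore have more fish hiding among its blanks.

Start with how much water each method searches. If a reach is 8 m wide, it covers 1,200 square metres. A snorkeler seeing 1.2 m to either side scans at most 360 square metres in one pass, and somewhat less for confident identification. A seine bows to about 2 m in use, so fifteen hauls of 10 m would cover 300. These are assumed efforts, but they suggest that area alone will not separate the crews.

Next, consider what happens to a fish within that area. The snorkeler needs only a clear look, whereas the seine must hold it until landing. A net moves at perhaps half a metre per second, and a bass or grown chub can dart several times faster, clearing its edge in about a second. Gentle current and gravel make hauling easier, and July's young fish are more catchable, but both species also use roots and rocks where nets snag or lift.

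The strongest objection is the modest visibility, since wary fish could leave unseen. However, the bed is well within view at half a metre deep, smallmouth often tolerate a quiet swimmer, and experienced observers can recognize redspot chub at close range. Only one fish needs to be identified to establish presence. Nor do two visits erase a difference. For illustration, with half the reaches occupied, detection of 70% per visit leaves fish in 8% of blanks, while 40% leaves them in 26%.

Give the revisits to the seine crew's blank reaches. I am moderately confident that these are more likely to hold missed fish of both species, although the limited visibility probably makes the gap smaller than it would be in very clear water.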